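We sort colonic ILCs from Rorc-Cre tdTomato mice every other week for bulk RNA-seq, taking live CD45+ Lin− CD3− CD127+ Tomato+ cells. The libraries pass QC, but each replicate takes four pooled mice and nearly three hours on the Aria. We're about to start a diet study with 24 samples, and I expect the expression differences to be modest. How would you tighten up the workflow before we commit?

I'd first check what you're sorting, then shorten the sort. Rorc-Cre also labels essentially all αβ T cells, and those that downregulate CD3 and TCR together can make up a large share of your gate. Variable contamination could swamp a modest diet effect.

- Add TCRβ, TCRγδ and CD5 to the exclusion stain, preferably with CD5 in its own channel, since it stays high on T cells with little surface receptor. Sort only CD5-negative cells, setting the boundary with an FMO and the sample's own T cells. Record the CD5+ fraction for each sample, and reanalyse an aliquot for purity.
- Check your existing libraries for Cd3d, Cd5, Cd8b1 and rearranged TCR reads. ILCs can express germline TCR transcripts, so those alone aren't proof.
- Enrich before sorting, using a 40/80% Percoll gradient or magnetic lineage depletion if you already do that. Keep cells cold and sort directly into lysis buffer.
- Pilot a low-input kit such as SMART-Seq on 500 to 1,000 cells from single mice, allowing for a lower yield from the cleaner gate. If library complexity holds, you can stop pooling. Otherwise, try pairs.
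- Record CCR6, NKp46 and NK1.1, because Tomato marks several ILC3 subsets and ex-ILC3s, and a shift in their proportions will look like differential expression. Sort them separately if you need changes within a subset.
- Balance diets and sexes across sort days, harvest at the same hour, and prepare all libraries together. Include sort day in the model.

Spread each diet over at least three or four cages, since cagemates share microbiota and aren't independent replicates. Run one full rehearsal on spare mice before starting the diets.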